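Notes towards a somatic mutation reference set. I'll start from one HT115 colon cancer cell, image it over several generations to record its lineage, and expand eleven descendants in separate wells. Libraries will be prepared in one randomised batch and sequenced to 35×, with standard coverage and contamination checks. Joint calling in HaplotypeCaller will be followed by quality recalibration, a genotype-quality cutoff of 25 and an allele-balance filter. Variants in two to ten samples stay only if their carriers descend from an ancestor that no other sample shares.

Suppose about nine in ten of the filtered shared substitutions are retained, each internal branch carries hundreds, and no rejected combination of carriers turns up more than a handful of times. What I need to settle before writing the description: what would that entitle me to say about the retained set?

The filter is only as good as the tree, so the first concern is a tracking error or swapped well. If two descendants were misplaced, mutations on their true shared branch would be rejected together, and the same forbidden combination of carriers would recur hundreds of times. The false branch would meanwhile have little support. The supposed result shows the opposite: every internal branch carries hundreds of substitutions, and no rejected combination recurs more than a handful of times. The sequence data thus corroborate the imaging, and a consequential error in the tree is very unlikely.

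A second concern is that artefacts could fit a branch by chance. Eleven samples allow 2,035 combinations of two to ten carriers, of which at most nine correspond to internal branches. Chance fits are more likely among pairs, but even there the scattered rejected patterns suggest a background of a handful per combination, against hundreds per branch. That implies contamination of roughly a percent or two at most from such errors. Artefacts would have to follow ancestry to escape this argument, and randomised library preparation removes the obvious technical route. Inherited loss of heterozygosity can follow ancestry and make an older variant look branch-specific, so clustered calls and copy-number changes merit annotation, but such events are unlikely to explain support across the whole tree.

The retained set can therefore be described as high-confidence, lineage-validated somatic substitutions that arose during the recorded divisions, supported by agreement between imaging and separately sequenced descendants. It is suitable as a positive reference set within the callable genome. The description should report nine in ten as concordance with the tree, since it measures neither precision nor sensitivity, and some rejected variants will be real mutations missed in one carrier. It should also state that the set is not exhaustive, omitting variants private to one sample, those shared by all eleven and those failing the quality filters.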